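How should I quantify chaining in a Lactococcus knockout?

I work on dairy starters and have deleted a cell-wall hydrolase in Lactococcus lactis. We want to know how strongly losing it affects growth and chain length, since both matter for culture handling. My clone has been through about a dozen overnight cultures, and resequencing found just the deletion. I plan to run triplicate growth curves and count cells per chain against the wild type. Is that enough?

That will describe your clone as it is today, but it could understate what the deletion does. Cell-separation mutants can lose much of their defect over roughly five passages, even when resequencing finds no suppressor. Replicates of your present culture all share that history. The evidence is qualitative, from an amidase mutant of another species, and the mechanism is unsettled, so check directly in Lactococcus.

1. Get minimally passaged material, which matters most. Unless you froze isolates at the start, remake the deletion. Freeze several independent mutants immediately, including tiny or sticky ones, and count every passage, construction included.

2. Record growth, colony texture and morphology straight away. Begin on plates, since a badly affected mutant might not grow in broth.

3. Passage the mutants and wild type deliberately. Five passages is the minimum, but you need your dozen plus any extra used in construction. Freeze intermediates, then revive early and late stocks and compare them side by side with as little regrowth as possible.

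4. Measure the entire chain-length distribution by light microscopy, recording clumps and avoiding vortexing. Short chains may be present throughout, so watch for the longest ones vanishing. Electron micrographs can miss long chains caught in clumps.

5. Judge each trait separately. One defect can persist while others fade.

6. Sequence early and late cultures and complement the deletion. These steps look for secondary mutations and tie the phenotype to your gene, though neither proves that severity was preserved.

If the phenotype softens, report both states with passage numbers and treat the earliest as your best estimate of the deletion's effect. If independent fresh isolates match their descendants, passaged cultures are reasonable for those traits. Adaptation inside the very first colony is still possible, and inducible depletion could probe it.

If you cannot obtain early material, describe a passaged strain with no detected secondary mutations and say that its initial defect may have been larger. Mild chaining alone would not show that the enzyme is unimportant.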